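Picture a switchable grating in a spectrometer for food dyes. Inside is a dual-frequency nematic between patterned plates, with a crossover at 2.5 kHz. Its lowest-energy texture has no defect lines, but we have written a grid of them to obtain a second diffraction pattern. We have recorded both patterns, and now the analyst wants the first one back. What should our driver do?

You might simply apply a low frequency and stand the molecules up. Release them, though, and parts of the grid may return, because its structure can outlast bulk reorientation. So we first glide from 7 kHz to 1 kHz at around 8 Vrms, over tens of seconds. Passing through crossover stirs up strong director fluctuations that break the lines. We then wait at 1 kHz for a mostly upright, line-free cell and switch off. The evidence is only qualitative, so check the relaxed grating under a microscope over several cycles.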